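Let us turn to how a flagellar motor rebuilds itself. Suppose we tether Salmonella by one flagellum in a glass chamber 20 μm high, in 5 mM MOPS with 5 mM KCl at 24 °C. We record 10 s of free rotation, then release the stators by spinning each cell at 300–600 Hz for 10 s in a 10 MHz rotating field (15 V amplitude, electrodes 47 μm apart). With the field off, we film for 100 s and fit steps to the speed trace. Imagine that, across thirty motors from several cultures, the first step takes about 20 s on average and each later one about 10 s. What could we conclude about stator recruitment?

If stators bound independently to equivalent sites, an empty motor would recruit fastest, because it has the most vacancies. The observed pattern runs the other way, at roughly 0.05 per second initially and 0.1 per second thereafter.

The first wait always follows the field, so a lingering disturbance could imitate slow recruitment. It would have to last around ten seconds. Heating in this dilute buffer should be roughly a few degrees, and should mostly dissipate within a second in so thin a chamber. At 10 MHz the induced membrane voltage is also strongly attenuated, making prolonged de-energisation unlikely.

A missed first step could also lengthen the wait. However, one stator turns a tethered cell at roughly a revolution per second, which is readily distinguished from Brownian wandering. Missed later steps would lengthen the later waits and shrink the contrast.

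The reasonable conclusion is that recruitment depends on the motor's state: an empty, stationary motor gains a stator at about half the rate of one already turning, with thirty motors giving roughly 20% uncertainty on the first wait. This supports effectively cooperative assembly. It does not distinguish whether rotation itself or the presence of a bound stator helps the next one, since both begin together.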